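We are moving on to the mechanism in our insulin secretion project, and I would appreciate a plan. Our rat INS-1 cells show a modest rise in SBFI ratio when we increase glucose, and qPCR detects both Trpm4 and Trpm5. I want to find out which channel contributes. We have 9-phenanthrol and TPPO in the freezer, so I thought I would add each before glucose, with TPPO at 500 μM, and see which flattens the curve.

Let knockdown decide this, because either drug could mislead you. The spectra of 9-phenanthrol and SBFI overlap in any cell type. In HGT-1 gastric cells, your TPPO dose mimics caffeine's sodium signal and roughly doubles it in combination, although that caffeine response largely depends on TRPM5. Whether this carries over to INS-1 cells is uncertain, so test TPPO alone.

1. Prepare separate Trpm4 and Trpm5 knockdowns, plus mock and non-targeting controls, and confirm silencing by qPCR.
2. Give each group basal and high glucose, with six wells per condition on at least four independent occasions.
3. Record the 340/380 nm ratio, R, at 500 nm emission every five minutes for 30 minutes.
4. Calculate response = R(high)/R(basal) − 1, then inhibition = 1 − response(knockdown)/response(control). Consistent inhibition implicates that channel.
5. Confirm that sodium-free buffer abolishes the rise, and assay insulin separately.

Include TPPO only if titration finds a dose that leaves basal readings unchanged. Then compare the glucose increments with and without it, each against its own baseline.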